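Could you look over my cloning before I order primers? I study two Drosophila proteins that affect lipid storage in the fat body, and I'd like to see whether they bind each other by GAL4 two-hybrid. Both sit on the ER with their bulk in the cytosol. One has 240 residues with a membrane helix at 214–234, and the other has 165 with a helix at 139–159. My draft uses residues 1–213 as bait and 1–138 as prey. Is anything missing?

Add the complete proteins, 1–240 and 1–165, and make them your main experiment. Keep their native stop codons and put GAL4 at the N-terminus, building each as bait and prey. Tail-anchored proteins can activate these nuclear reporters selectively. Your draft removes regions that may bind or align the partners, so it could give blank plates for a real interaction.

Build your shorter versions in both vectors too. Cross long and short forms in every combination and both orientations, and plate without histidine and, more stringently, without adenine. Include empty vectors and an unrelated tail-anchored ER protein, which will expose sticky helices.

If only the long pair grows, the controls stay blank and the short forms appear on a blot, the signal depends on the anchors, through either contact or location. If the short pair grows, the cytosolic portions are enough. If everything fails, move to split-ubiquitin.

The precedent is narrow and comes from plant proteins, so verify any hit in fly cells by co-localization and reciprocal co-immunoprecipitation with N-terminal tags.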